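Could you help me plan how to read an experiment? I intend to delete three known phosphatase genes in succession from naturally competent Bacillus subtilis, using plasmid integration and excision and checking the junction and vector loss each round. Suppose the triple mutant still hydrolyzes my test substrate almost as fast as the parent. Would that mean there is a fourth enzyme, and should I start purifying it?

Confirm that all three genes are missing from the final strain's entire genome before you purify anything. A deletion made this way can leave a copy at another location, invisible to junction and vector tests. Support for this is limited to an unexplained, passing observation in one B. subtilis strain, but an expressed copy could have you purifying an enzyme you thought you had removed.

1. Colony-purify the triple mutant, then reconfirm all three junctions and plasmid loss.
2. As a first approach, run one PCR per gene with both primers inside its deleted portion. Make sure they cannot prime on related phosphatase genes.
3. Include the original parent, a no-template tube and an unrelated locus amplified from the mutant.
4. Restreak any positive clone and test a fresh preparation, dropping it if it stays positive. If all do, sequence the product, followed by the genome.

Start looking for another enzyme only if the activity persists in a clone that passes these checks for all three genes.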